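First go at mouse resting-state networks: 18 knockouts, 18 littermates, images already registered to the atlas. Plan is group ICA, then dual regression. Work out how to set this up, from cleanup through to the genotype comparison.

I'd use FSL. Check registration, regress six motion parameters and ventricular signal, bandpass at 0.01 to 0.1 Hz (up to 0.25 under medetomidine), and smooth to about 0.5 mm, scaling that if voxel sizes were inflated tenfold. Skip AROMA, whose masks are human, and decide exclusions blind to genotype.

Run temporal-concatenation MELODIC on all 36 together, with a mouse brain mask and 20 to 30 components. Look for bilateral somatosensory, striatal and cingulate-retrosplenial networks. If they're missing, check anesthesia records and try mouse-trained FIX.

Feed all components into dual_regression with variance normalization, but choose the networks to test beforehand. Compare genotypes in randomise with 5,000 permutations and TFCE, covarying sex and motion and permuting within litters. Correct across networks and both directions.

Compare breathing rates too, since anesthetic sensitivity can mimic a connectivity phenotype.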